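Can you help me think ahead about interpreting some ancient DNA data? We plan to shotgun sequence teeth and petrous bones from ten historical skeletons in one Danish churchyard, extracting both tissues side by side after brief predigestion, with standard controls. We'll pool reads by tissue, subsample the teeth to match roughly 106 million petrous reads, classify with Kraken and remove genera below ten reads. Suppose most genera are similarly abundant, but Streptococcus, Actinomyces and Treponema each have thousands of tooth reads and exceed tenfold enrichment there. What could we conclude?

My first question is whether reagent or laboratory DNA could produce this contrast. Streptococcus and Actinomyces can come from people handling samples, and shared reagents don't guarantee that contamination cancels, because the same contaminant input makes up more of a DNA-poor library. If the teeth yielded much less DNA, they could look enriched. But I would then expect common reagent genera to rise alongside these three, and the blanks to show the same organisms. With most genera level, and an enriched trio characteristic of dental plaque, side-by-side extraction leaves contamination an unlikely explanation, provided the controls are unremarkable.

Next I wonder what matching total reads actually equalises. Petrous bone often contains a larger human fraction, leaving fewer microbial reads at the same depth. That could plausibly shift bacterial counts by roughly a few fold, but it would move genera together, so it cannot explain three exceeding tenfold while most stay similar. Thousands of reads also put these three well clear of the ten-read cutoff.

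Pooling is the limit I take most seriously, since one tooth with heavy calculus or an infected root could supply much of the signal. That would still be a real tooth signal, but I would look at counts per skeleton before calling it typical of all ten.

I would conclude that these teeth contain substantially more DNA from oral-associated genera than the petrous bones do, most likely from the individuals' own mouths, over a largely shared background that probably comes from the burial environment. Mapping to oral reference genomes and finding short fragments with terminal cytosine deamination would support its age. The genus counts would not diagnose disease, and Treponema here most likely means oral species such as T. denticola, so it would not be evidence of syphilis.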